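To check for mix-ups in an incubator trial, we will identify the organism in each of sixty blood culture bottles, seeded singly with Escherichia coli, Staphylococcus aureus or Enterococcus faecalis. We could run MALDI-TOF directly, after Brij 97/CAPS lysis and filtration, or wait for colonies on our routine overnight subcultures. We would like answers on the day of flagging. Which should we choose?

Review. Clearing away unwanted cells chemically always raises the question of whether the wanted ones survive. Trouble requires a susceptible target. Cutibacterium acnes can be one despite its thick wall, as Neisseria meningitidis often is, with the buffer reportedly lysing them so that filtration loses them. Laboratories report inconsistent results, so anyone adding species should test them individually.

Your three, however, are all known to perform well with this very preparation, so take the direct route. Mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times, wait two minutes at room temperature, filter and wash three times. Spot in duplicate with formic acid and matrix, and keep your routine subcultures.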